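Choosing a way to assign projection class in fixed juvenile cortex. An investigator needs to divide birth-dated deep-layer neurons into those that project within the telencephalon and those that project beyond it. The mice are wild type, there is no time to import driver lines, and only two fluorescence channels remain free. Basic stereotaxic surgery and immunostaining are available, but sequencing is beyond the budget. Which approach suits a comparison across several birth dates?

Use retrograde tracing with two colors of cholera toxin B (CTB), assuming the birth-date label already has its own channel. Tracing identifies projections directly and works in wild-type mice.

1. Saturate the corpus callosum itself with one color at P5. Immature intratelencephalic neurons broadly send axons there, including many that are later pruned, so late or cortical injections undercount them. For somatosensory cortex, pilot about 460 nl of 0.5% Alexa Fluor CTB per site, 1.0 and 1.4 mm behind bregma, 0.5 mm lateral and 1.05 to 1.35 mm deep. Other areas need validation.
2. In the opposite hemisphere, inject the other color into the matching thalamic nucleus and the pons (100 to 200 nl per site), targeting layer 6 corticothalamic and layer 5 subcerebral neurons. Avoid striatum, since both classes send axons there.
3. Keep the injection age constant, perfuse at P10 and verify every site. Expect callosal label in most upper-layer neurons and almost no double labeling.
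4. Count opposite the callosal injection, where the fields overlap, reporting each class's share of birth-dated neurons in roughly four to six mice per date, from several litters.
5. Report double-negative cells separately and stain for TLE4, as either route may miss neurons. Small internal capsule or peduncle injections can miss the non-callosal E12.5 cohort, so calling unlabeled cells intratelencephalic can reverse the apparent birth order. Thalamic injections may miss it too.

If the brains are already fixed, stain for SATB2 and CTIP2 instead. SATB2 without CTIP2 suggests intratelencephalic identity, and strong CTIP2 in layer 5 suggests subcerebral identity. This is quicker, but coexpression is common, and corticothalamic cells are better identified with FOXP2 on adjacent sections. Validate the scoring in a few traced brains.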